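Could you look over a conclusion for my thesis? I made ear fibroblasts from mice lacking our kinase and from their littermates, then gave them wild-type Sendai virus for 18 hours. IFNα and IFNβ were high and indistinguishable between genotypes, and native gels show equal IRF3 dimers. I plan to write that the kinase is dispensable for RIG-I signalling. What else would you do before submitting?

Reading equal Sendai responses as dispensability is common, but the wild-type virus can hide a partial contribution even when induction is strong. The precedent is just one adaptor, so test your kinase directly. Above all, compare your virus with existing C- or V-deficient strains under identical conditions, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Normal IRF3 leaves two branches unchecked, so assess NF-κB through IL-6 and DNA binding, and IRF7 through early non-α4 IFNα transcripts. Confirm any deficit by putting the kinase back. For now, write that its role remains open.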